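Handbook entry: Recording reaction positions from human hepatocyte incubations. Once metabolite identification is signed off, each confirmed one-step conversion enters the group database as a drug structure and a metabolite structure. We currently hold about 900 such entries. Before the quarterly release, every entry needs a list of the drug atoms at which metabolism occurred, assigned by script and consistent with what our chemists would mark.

1. Align by maximum common substructure, or use the similarly accurate LocalMapper, before labelling changed atoms. Our entries lack co-reactants, and there RXNMapper can cost nearly 20 percentage points of exact agreement.
2. Look for drug atoms mapped into added groups, because this invents bond changes and probably explains that loss.
3. Hand-check about 140 random entries, because evidence for this ranking is limited.
4. Tally exact, partial and neighbour-only matches separately, because counting any overlap rewards labels that bury the true site among false ones.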